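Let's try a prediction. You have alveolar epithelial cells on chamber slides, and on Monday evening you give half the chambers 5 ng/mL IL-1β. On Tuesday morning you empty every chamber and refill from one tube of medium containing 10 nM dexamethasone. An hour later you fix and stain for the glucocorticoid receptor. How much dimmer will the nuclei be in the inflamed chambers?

They will probably be hardly dimmer at all. Look at Tuesday's tube, which contains no cytokine. Inhibition appears to require both the overnight exposure and signaling during the challenge, and a slow onset doesn't guarantee a slow recovery. Include IL-1β in both phases and you can expect about 30% less nuclear receptor. Include it in either phase alone and expect little change. So match the challenge medium before borrowing anyone's effect size. The evidence comes from one line, so check yours with cytokine before, during, throughout and never.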